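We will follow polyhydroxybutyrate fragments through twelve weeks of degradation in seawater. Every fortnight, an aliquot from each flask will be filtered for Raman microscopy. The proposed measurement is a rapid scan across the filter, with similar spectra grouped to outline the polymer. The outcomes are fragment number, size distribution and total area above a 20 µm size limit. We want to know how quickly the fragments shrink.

Fast clustered maps undercount polylactide and understate its area, probably through weak spectra. Any similar loss here could be mistaken for degradation. We will therefore count and size fragments in optical images of uncrowded filters, identifying each with a roughly 20-second spectrum near its centre.

Since laboratories differ in what they find, we will first apply both methods to a few of our own fields and compare confirmed counts and outlines. Mapping will be adopted only if the discrepancies are well below the shrinkage we need to resolve. Otherwise, optical targeting will supply every time point.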